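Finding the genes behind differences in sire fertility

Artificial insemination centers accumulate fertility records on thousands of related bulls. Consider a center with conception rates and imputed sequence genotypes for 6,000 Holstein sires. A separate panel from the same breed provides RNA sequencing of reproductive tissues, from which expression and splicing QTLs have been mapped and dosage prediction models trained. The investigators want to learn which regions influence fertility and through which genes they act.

Fertility alleles may act only in homozygotes. For a fully recessive allele of frequency q, additive testing theoretically keeps about 2q/(1+q) of the chi-square signal, under a fifth at q = 0.1. At such loci, the essential move is to supply recessive statistics to both S-PrediXcan and colocalization. Dosage models remain useful because the same haplotype can affect RNA additively and fertility recessively.

1. Fit three mixed models with a genomic relationship matrix, coding reference homozygotes, heterozygotes and alternate homozygotes as 0/1/2, 1/0/0 and 0/0/1. Minor allele and tested homozygote frequencies should exceed about 0.5%.
2. Select the recessive coding with the smaller P value at each variant. Reverse 1/0/0 signs so that effects describe the alternate allele.
3. Where recessive peaks are stronger, carry their statistics forward without thresholding. Retain additive statistics where they fit better.
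4. Run S-PrediXcan for expression and splicing. It calculates Z = Σ w·z·σ(variant)/σ(prediction), with dosage weights w, GWAS z-scores z and standard deviations σ. Recessive evidence enters through z, whereas regressing fertility linearly on predicted expression would remain additive. Apply Bonferroni correction to genes and intron clusters separately.
5. Run coloc.abf around peaks with P < 5×10⁻⁸, using about ±5 Mb to accommodate cattle linkage disequilibrium. Keep significant genes whose probability of a shared causal variant, PP.H4, exceeds 0.8.
6. Condition on the best colocalized variant and verify that the peak disappears. Plot fertility and the molecular phenotype by genotype to confirm inheritance and direction.

Gene P values are approximate, since selecting a coding inflates significance and dosage correlations only approximate those between recessive tests. Supporting evidence is thin, so check inflation away from peaks, compare with an additive run, and always require colocalization. A locus may yield several inseparable genes or none, and failure in one tissue does not exclude a gene. Expect no benefit when loci are additive or homozygotes scarce.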